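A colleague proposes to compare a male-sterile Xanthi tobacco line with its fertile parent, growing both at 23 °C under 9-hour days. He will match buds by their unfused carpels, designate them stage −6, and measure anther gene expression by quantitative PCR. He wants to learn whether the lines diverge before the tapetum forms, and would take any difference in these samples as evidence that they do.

The matching rule cannot support that conclusion. In this environment, Xanthi carpels remain unfused across anther stages −7 to −5, and the inner tapetum appears before they close. Some fertile samples could therefore contain tapetal cells. An expression difference might reflect a defect in that layer, or merely different mixtures of stages. Nobody should presume that the sterile line keeps the same timing, either.

He should section one anther from each bud and freeze the rest individually until it has been read. Carpel fusion, inner tapetum and outer tapetum each need their own column. Pistil length can provide a common ordering for the lines, as long as the sectioned stages follow it. It cannot be relied on to separate buds around the inner layer's onset, when it sits near 0.6 mm. Older sterile buds should be sectioned too, since a missing tapetum could mean either youth or failure to make one.

I recommend proceeding once the samples are matched by anther anatomy, with "before the tapetum" reserved for stages at which the fertile parent's sections show neither layer.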